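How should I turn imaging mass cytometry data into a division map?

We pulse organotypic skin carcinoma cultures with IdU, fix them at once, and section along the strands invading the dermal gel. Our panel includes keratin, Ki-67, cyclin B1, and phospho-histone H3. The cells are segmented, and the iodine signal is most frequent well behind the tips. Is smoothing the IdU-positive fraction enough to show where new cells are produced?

Map the phospho-histone H3-positive fraction instead. IdU marks replication, and strand cells may move tipward during G2, making a poorly labeled front the busiest site of division. To look for this, bin cells by rank from the tip and plot G2/S, taking G2 as cytoplasmic cyclin B1 without phospho-histone H3 and S as IdU-positive. Stationary cells with uniform phase lengths give a flat line, whereas drift raises the front. Support for this varies across systems, so verify your map against divisions per cell-hour in a matching live culture.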